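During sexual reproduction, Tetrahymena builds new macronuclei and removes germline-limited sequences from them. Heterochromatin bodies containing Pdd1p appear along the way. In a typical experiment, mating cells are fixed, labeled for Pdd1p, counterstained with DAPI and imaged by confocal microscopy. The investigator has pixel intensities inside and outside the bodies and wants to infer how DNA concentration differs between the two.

Start with what produces a pixel value. Approximately, I = B + kC, where B is background, C is DNA concentration, and k is signal per unit of DNA. Taking regional means gives:

R = (I_body − B) / (I_nucleoplasm − B) = (k_body / k_nucleoplasm) × (C_body / C_nucleoplasm).

Thus R equals the concentration ratio only when k is the same in both places. If that held for every label, all labels would agree. Here they disagree, because the bodies are faint with DAPI and intense with anti-DNA antibody. Fluorescence in situ hybridization (FISH) helps settle the matter by showing germline-limited DNA accumulating within them. Most likely, C is high while DAPI's k is low enough to invert the contrast.

Neither the size nor the cause of that drop is established. It follows that DAPI cannot be corrected arithmetically, and that any replacement dye needs validation against the antibody. Each term then suggests a step.

1. To track C, use a sequence-independent double-stranded DNA antibody, alongside DAPI and anti-Pdd1p from a different host. Sample cells with discrete foci about 12–14 hours after mixing, refining this with a short time course.
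2. To limit variation in k, adjust permeabilization and antibody concentration until contrast plateaus. Rim-only labeling can signal restricted access.
3. To attribute I to DNA, require DNase sensitivity, RNase resistance, and loss of signal when the DNA antibody is omitted.
4. To select regions independently of k, segment bodies by Pdd1p in single optical sections and fill holes in DAPI-based nuclear masks.
5. Report R for both labels over matching regions, anticipating antibody R > 1 and DAPI R < 1.
6. For independent support, hybridize a probe to a repeated eliminated element, then immunostain Pdd1p. Coincidence demonstrates presence, leaving total DNA and excision undetermined.

The antibody's own k varies with accessibility and conformation, so R remains a staining ratio. The supporting observations are qualitative, and this procedure has not been validated quantitatively.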